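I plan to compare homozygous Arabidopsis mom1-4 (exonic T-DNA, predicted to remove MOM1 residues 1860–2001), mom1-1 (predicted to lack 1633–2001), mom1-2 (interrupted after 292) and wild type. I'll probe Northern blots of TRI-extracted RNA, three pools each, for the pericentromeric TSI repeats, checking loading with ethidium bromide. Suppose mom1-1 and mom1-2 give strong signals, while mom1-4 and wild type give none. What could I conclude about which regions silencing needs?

Let's draw MOM1 as a line of 2001 residues and mark the breaks: mom1-2 after 292, mom1-1 after 1632 and mom1-4 after 1859. A TSI signal means silencing has failed, so we lose silencing with the first two and keep it with the third. The informative interval lies between the last two marks.

First we should ask whether mom1-4 really lacks the tail. A T-DNA can sometimes be spliced out, leaving enough normal protein to hide a phenotype. That is mainly a concern for intronic insertions, though. Ours interrupts an exon, so restoring a functional tail would take unusual splicing. This is unlikely, and RT-PCR across the insertion would check it.

Next, could the blank lane be a detection failure? Ethidium bromide shows that we loaded intact RNA, and strong signals from the other mutants on the same blot show that transfer and probing worked. We could miss slight derepression, but hardly anything approaching that in mom1-1.

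Finally, does mom1-1 fail because it lacks a functional region, or because the lesion destabilises its RNA or protein? This matters more, since either would give the same Northern. It limits how we interpret the interval, but leaves the mom1-4 result intact, because that allele evidently supplies enough activity. Likewise, mom1-2 removes so much that it serves mainly as our loss-of-function reference.

So we can conclude that residues 1860–2001 are dispensable for TSI silencing at this sensitivity, and that the comparison with mom1-1 points to something within 1633–1859 being needed for MOM1 activity or accumulation. We haven't shown that this segment is sufficient, or whether the regions upstream are required. To establish a direct role, we would show that a protein lacking just that segment accumulates in the nucleus yet fails to complement mom1-2.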